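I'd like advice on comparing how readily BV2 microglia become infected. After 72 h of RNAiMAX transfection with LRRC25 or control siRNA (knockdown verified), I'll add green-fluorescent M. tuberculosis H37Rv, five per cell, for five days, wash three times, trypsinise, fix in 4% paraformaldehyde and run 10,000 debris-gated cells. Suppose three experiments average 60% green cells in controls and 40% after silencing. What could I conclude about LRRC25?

The obvious reading is that LRRC25 helps M. tuberculosis enter microglia, since silencing cuts the green fraction by a third.

The difficulty is the five days. Uptake takes hours, whereas five days allows several bacterial doublings, repeated BV2 division, death of infected cells and reinfection of neighbours. Silenced cells could take up exactly as many bacteria and still finish at 40% if they restricted growth better, divided faster or died more readily once infected. Washing and debris gating would remove those dead cells from view. Any of these could plausibly produce a 20-point difference.

To measure entry, infect for about 2 to 4 hours, wash, and distinguish attached from internalised bacteria by staining unpermeabilised cells with an antimycobacterial antibody. Then follow colony counts, cell numbers and viability, checking that knockdown lasts.

Provided the three experiments agree, what holds is that LRRC25 silencing lowers the proportion of recovered cells carrying fluorescent bacteria on day five. Whether it changes how readily they become infected remains open.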